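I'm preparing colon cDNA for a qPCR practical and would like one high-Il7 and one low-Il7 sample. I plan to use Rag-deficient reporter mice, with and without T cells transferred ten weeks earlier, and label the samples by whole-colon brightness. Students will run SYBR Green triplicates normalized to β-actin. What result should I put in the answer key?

You would be labelling by a total and marking by a ratio. Those can part company whenever treatment changes the denominator. Cells given certain AKT inhibitors for many hours can lose total AKT protein, so a phosphorylated-to-total ratio overstates what happened to the phosphorylated form.

Your denominator comes largely from the epithelium that makes IL-7. T cells reverse its overgrowth, which dims the colon but removes Il7 and β-actin together. Your "low" sample needn't read low, and you could mark correct work wrong.

Expect clearly less light after transfer, and possibly a modestly higher Il7/β-actin. Cancellation alone doesn't explain the rise, which apparently comes from T cells consuming IL-7 and relieving receptor-dependent repression of Il7.

Because this isn't seen consistently across labs, run the samples yourself before writing the key. Label them by treatment, and count producers per crypt in a fixed piece of each colon. Have students divide the fold change in light by that in producer number, and compare that with their qPCR.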